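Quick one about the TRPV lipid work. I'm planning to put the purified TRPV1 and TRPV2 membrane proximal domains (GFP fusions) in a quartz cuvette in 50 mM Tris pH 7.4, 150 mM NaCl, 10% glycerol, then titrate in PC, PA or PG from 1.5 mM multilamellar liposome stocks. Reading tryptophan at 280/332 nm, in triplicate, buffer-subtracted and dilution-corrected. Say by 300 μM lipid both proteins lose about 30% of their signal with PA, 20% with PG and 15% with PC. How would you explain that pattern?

Multilamellar liposomes are large and scatter strongly in the UV. At 300 μM, roughly 0.2 mg/mL, they can remove enough 280 nm excitation and 332 nm emission to lower the signal by tens of percent without any binding. Buffer subtraction and dilution correction don't fix that, and even a lipid-only blank removes only the added stray light. PA, PG and PC also form particles of different size and lamellarity, so their losses can differ, and you can't simply subtract PC as a baseline. Two proteins giving the same pattern fits an optical effect, although a shared preference for anionic lipids could give it too.

I'd repeat each titration with N-acetyltryptophanamide and with GFP alone, which has its own tryptophan, and use these to correct for attenuation and tag effects. Small sonicated or extruded vesicles and a short-path cuvette would reduce the scattering, and co-sedimentation would test binding independently.

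As it stands, liposome turbidity could explain much or all of the pattern, so it doesn't establish binding or a PA > PG > PC preference.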